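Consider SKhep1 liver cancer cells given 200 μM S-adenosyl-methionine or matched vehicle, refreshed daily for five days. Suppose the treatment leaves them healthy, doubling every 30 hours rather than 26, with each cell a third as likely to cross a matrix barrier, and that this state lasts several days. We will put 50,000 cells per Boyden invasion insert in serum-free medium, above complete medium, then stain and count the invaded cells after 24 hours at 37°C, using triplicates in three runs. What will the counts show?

Your count reflects both how many cells are present and how readily each crosses, so it is worth checking whether slower growth or cell death could masquerade as reduced invasion. Loading 50,000 cells per insert removes the growth difference accumulated over the five days, leaving only the 24 hours of the assay. In that time, controls would multiply about 1.90-fold and treated cells about 1.74-fold, a shortfall of roughly 8%. Serum-free medium in the upper chamber will probably narrow that gap further, and it is tiny beside a threefold change in crossing.

Death would have to remove about two thirds of the treated cells to mimic the effect, which does not fit cells that are healthy and still dividing. Recovery after SAM withdrawal should not erode the difference either, since the altered state lasts several days and the assay takes one.

You should see about a third as many invaded cells with SAM as with vehicle, roughly 0.31 to 0.33 of the control count before ordinary insert-to-insert scatter. If a control field holds 150 cells, for example, expect around 45 to 50 in a treated field. That drop will reflect reduced invasiveness almost entirely, and you can run the assay as planned.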